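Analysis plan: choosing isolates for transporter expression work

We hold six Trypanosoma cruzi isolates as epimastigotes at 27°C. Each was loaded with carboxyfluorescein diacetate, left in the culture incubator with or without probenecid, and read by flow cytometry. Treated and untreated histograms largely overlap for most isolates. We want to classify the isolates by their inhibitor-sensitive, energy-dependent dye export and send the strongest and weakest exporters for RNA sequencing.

Classification will wait until the assay has been repeated at 37°C, with a parallel 27°C arm. At growth temperature, probenecid, indomethacin and azide may shift under a fifth of cells even when transport is present. At 37°C, they can shift about a third to a half, probably because controls clear dye faster. Our current files could therefore mislabel exporters as negative.

1. Prepare 7.5 mM probenecid, 600 µM indomethacin, 200 µM MK-571 (the most ABCC-selective) and vehicle controls in RPMI. Titrate around these doses, since lower ones hide inhibition and higher ones can be toxic.
2. For energy depletion, pretreat for 60 minutes with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. Keep these samples and their controls in PBS throughout. Also compare media with and without glucose.
3. Load one million cells with 5 µM carboxyfluorescein diacetate, plus inhibitor or vehicle, for 30 minutes at the assay temperature. Reserve an aliquot on ice.
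4. Spin at 1,000 × g for 10 minutes. Resuspend in prewarmed, dye-free medium containing the same transport inhibitor, and allow 30 minutes of efflux at that temperature.
5. Spin, resuspend in cold PBS and hold on ice until acquisition. Check viability for every treatment at 37°C.
6. At each temperature, gate at the matched control's 95th percentile and subtract the control's positive percentage.
7. From median fluorescence, calculate the inhibition index (treated/control) and efflux index (after loading/after efflux). Use the reserved aliquots to identify loading differences.

We will rank isolates by their 37°C control efflux index, counting export as ABCC-like only where inhibitors and energy depletion reduce it in viable cells. The 27°C arm will describe activity at insect temperature. The benefit of warming is not established across strains, so we will inspect both arms before calling any isolate weak. These measurements will not identify the transporter.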